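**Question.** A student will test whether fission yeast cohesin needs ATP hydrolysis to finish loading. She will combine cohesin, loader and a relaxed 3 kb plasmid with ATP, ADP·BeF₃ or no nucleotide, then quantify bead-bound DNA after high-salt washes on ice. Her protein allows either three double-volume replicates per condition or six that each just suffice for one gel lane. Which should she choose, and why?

**Model answer.** Her claim concerns the end of a pathway, but her measurement may respond to a point partway along it. Whenever a signal appears before the last requirement has been met, failures get counted as successes. Stem-cell-derived heart valve cells illustrate this, since they can carry the correct markers at the end of differentiation yet lose their identity within days.

Her premature signal is salt-resistant DNA. With ADP·BeF₃, cohesin and its loader form a gripping intermediate that surrounds DNA before it enters the main ring. Cold salt breaks the electrostatic contacts but leaves the enclosure shut. Six replicates would only lend precision to the false conclusion that hydrolysis is dispensable.

She should choose the three larger replicates, because each needs dividing. Linearization frees DNA from both states, whereas long exposure to warm salt selectively removes the intermediate. After one cold wash in 750 mM NaCl and three in 500 mM, she should hold half the beads in high salt at 32°C for 60 minutes and half on ice, all without nucleotide. The cold half gives total entrapment. Completed loading is the warm half's DNA divided by input, corrected for the split and compared with the no-nucleotide background.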